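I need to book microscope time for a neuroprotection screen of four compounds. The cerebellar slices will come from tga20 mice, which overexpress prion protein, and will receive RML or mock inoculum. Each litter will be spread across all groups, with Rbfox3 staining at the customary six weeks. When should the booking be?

Litter differences are the usual concern, but spreading each litter across groups handles that.

I am taking over a customary harvest date, which goes wrong if my material responds more slowly than whatever established the custom. Leaves making the bioplastic PHB can look inactive on a fluorescent reporter's schedule, probably because polymer is slower to accumulate.

Wild-type slices would put me in that position. They track the live animal, reaching a prion plateau near day 77 but showing neuronal loss only from day 140, so they need comparison on days 140–168. Mine overexpress prion protein, however, and are the very tissue for which six weeks was chosen. I will fix them on day 42 and book the microscope for the following week, once staining is done.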